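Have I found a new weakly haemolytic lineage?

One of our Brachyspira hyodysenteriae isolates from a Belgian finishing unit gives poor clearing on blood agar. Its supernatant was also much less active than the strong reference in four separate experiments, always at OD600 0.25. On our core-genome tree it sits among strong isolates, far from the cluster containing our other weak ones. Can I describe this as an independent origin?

Its position among strong isolates makes it a priority for retesting. Some strains show full activity only in denser cultures, which neither your plates nor your repeats exclude. Harvest independent cultures at OD600 0.25 and 0.55, alongside the strong reference and a known weak cluster member, and compare supernatants within each density. If yours catches up, record it as strong in capacity and density dependent. Call it weak, and a possible independent origin, only if it stays clearly lower at both. Since 0.55 is only a working value, go later if activity keeps climbing.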